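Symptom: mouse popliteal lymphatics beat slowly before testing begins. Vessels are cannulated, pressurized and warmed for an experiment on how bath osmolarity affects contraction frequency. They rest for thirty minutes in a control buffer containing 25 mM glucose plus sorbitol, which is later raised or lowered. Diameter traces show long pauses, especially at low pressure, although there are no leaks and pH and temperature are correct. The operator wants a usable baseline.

Suspect both glucose and sorbitol. This much glucose can cut frequency by nearly half in these vessels. Sorbitol slows rat diaphragm lymphatics in a dose-dependent way at constant osmolarity, so varying it introduces an error that baseline normalization cannot remove. Its effect in mice is not established.

1. Fix glucose first. Compare your intended level with about 5 mM and choose one that does not lower frequency. Up to about 15 mM is generally tolerated here.

2. Replace sorbitol with mannitol, mixing every bath from one base. Mannitol in mM is approximately target osmolarity minus measured base osmolarity. Verify with an osmometer. Keep NaCl fixed, since removing it can almost stop contractions.

3. Validate the swap, because mannitol is not proven fully inert. At 37°C, record 5 minutes in glucose-only buffer and then 20 minutes in a mannitol control of equal osmolarity, with non-suppressive glucose in both. Run other vessels in glucose-only buffer throughout. The period over which the groups agree is your working window.

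4. Count all mannitol exposure against that window. In rat diaphragm with 16.5 mM glucose it lasts only about 20 minutes, so a thirty-minute rest could consume it entirely. Equilibrate in non-suppressive, glucose-only buffer, take a 5-minute baseline in the mannitol control, and give each vessel one test solution.

5. Score every minute against baseline and time-matched mannitol controls. Report peak and late values separately. Dilution can produce a rise near 5 minutes and a fall below baseline by about 15, and one reading midway can miss both.

6. Check the hyperosmotic response by adding mannitol at fixed, non-suppressive glucose. Rat diaphragm vessels slow by roughly two thirds near 324 mOsm, but mouse popliteal vessels may not slow at all. The reason is unknown, so an absent response does not by itself indicate a faulty preparation.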